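Dear colleague,

Why would a neuron take up a fluorescent labelling vector and remain dark? In one method, a second, highly diluted vector must switch the label on. A dilution that suits the hippocampus supplies too little for cerebellar Purkinje cells, probably because the switch trips less readily there. A setting borrowed from a responsive subject can make a less responsive one seem incapable.

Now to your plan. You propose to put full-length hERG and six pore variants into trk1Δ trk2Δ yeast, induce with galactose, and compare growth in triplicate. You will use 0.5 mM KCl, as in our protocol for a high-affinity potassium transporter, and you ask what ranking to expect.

I suspect that you will get seven flat curves. Your concentration is borrowed too, and abilities that all fall short of a threshold cannot be ranked. The transporter is your hippocampus, hERG your Purkinje cell, and potassium your switching vector. Yeast's strongly negative voltage probably keeps the channel mostly closed, so harmless substitutions would look as damaging as ruinous ones.

Full-length hERG can support growth at roughly 5–10 mM KCl despite failing at 1 mM or less. Experience elsewhere is mixed, so please check first. Titrate unmutated channel and empty vector from 0 to 100 mM, with close steps at 5, 7.5, 10 and 15. Then test your variants, with a known inactive allele, just beneath the level at which empty vector begins to grow.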